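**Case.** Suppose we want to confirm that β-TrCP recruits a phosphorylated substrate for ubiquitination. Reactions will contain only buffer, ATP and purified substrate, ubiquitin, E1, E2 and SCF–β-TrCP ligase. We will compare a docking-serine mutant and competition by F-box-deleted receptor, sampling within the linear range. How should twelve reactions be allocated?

**Solution.** Saturation could hide differences, but sampling in the linear range avoids it.

Both treatments disable the same motif, which can mislead when another partner might use it. In cells, such data on HIV-1 Vpu establish only motif dependence, even with an inert full-length receptor control. Labs differ over its ligase requirement, and surviving knockdown is inconclusive, so anyone making that cellular claim should check wild type against mutant by double knockout and add-back.

That ambiguity needs an alternative partner to exclude. This mixture contains one substrate receptor and one ligase, and ubiquitination itself is measured. The reactions can therefore all go to ordinary replication. Run complete, mutant, competitor and no-ligase reactions on each of three days, and read inhibition by both treatments as evidence of recruitment through β-TrCP.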